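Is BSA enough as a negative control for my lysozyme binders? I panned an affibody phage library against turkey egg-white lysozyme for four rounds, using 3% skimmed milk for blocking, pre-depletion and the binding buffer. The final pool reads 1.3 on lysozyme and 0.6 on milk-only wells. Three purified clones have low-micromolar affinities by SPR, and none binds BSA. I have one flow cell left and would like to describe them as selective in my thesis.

Use that flow cell for purified bovine α-lactalbumin. It is in your milk and shares lysozyme's fold, despite modest sequence identity and opposite net charge. Clones can survive milk depletion and panning in milk yet bind it as tightly as lysozyme. They would still pass a BSA control. Your background, nearly half the target signal, makes this check especially pressing.

Record whether the α-lactalbumin is calcium-depleted. Flow each clone over both proteins in twofold steps from about 0.08 to 10 µM, going lower if responses saturate, and run the unselected scaffold too. Fit with the same model and report Kd(α-lactalbumin)/Kd(lysozyme) per clone. A ratio near one means no discrimination. Any Kd above 10 µM is approximate, and oligomeric binders on dense surfaces give only apparent affinities.

Binding to α-lactalbumin with BSA and the parent negative suggests a shared epitope. If selectivity is inadequate, change blocker, counter-select with purified α-lactalbumin and remeasure. There is little evidence on how often depletion fails or why, so let your own titrations decide.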